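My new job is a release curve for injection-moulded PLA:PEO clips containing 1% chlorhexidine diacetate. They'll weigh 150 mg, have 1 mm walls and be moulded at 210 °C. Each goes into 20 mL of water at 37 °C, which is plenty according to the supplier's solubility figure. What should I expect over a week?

That figure describes powder that has never been through the machine. Heat can change a compound's form, and if the new form dissolves poorly, a release test ends up measuring how much the liquid can hold.

If the moulding barrel does that to my salt, I'll see an early, low plateau and wrongly blame the polymer. Octenidine dihydrochloride gives me reason to wonder. Around 220 °C it can turn sparingly soluble yet remain antimicrobial, possibly through loss of HCl, and PLA:PEO prints that yield almost nothing to water give up nearly all of it to surfactant. Mine is a different drug, and chlorhexidine salts can start decomposing below 210 °C, so I can't forecast the curve yet and may well need a cooler process.

I need to establish sink conditions for the heated drug. I'll hold some at 210 °C for the barrel residence time, compare its HPLC peak with fresh powder's, and measure both solubilities at 37 °C. Each clip carries 1.5 mg, so a threefold margin in 20 mL requires about 0.23 mg/mL. If the heated drug is intact and reaches that, water will do. If it falls short, I'll repeat the solubility check in 2 wt% Tween 20 and, if that passes, run the clips in it alongside water.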